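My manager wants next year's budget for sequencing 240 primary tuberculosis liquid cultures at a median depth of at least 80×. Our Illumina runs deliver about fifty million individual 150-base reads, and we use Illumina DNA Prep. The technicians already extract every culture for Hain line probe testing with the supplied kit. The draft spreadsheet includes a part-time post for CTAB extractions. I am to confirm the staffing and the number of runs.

The post depends on whether we need CTAB. I might assume so, since our GenoLyse kit is alkaline and tagmentation requires double strands. Yet purified GenoLyse extracts can give comparable mapping and depth.

I will therefore cost a pilot first. We will lyse heat-inactivated, saline-washed, DNase-treated cells, allowing ten minutes at 95°C, and spin down the debris. Each 190 µL of supernatant gets 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. After an hour at −20°C, we will pellet, wash with 70% ethanol, dry, redissolve in 20 µL of water and clean with an equal volume of AMPure XP beads.

I will include a roughly 600 bp mycobacterial PCR screen, because yield can mislead. Xpert buffer extracts can look abundant and still fail.

At roughly 22× per million reads, four million each means twelve cultures per run, or twenty runs before controls and repeats. Failure rates are not established, so the post stays provisional until individual cultures, including low-yield ones, give good libraries, mapping and depth.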